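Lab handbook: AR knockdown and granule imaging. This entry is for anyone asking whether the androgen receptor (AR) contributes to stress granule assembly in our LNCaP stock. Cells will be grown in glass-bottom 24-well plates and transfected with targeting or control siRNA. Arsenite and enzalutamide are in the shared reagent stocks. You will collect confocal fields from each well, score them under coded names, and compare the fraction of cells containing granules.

1. Seed enough wells to fix each group at three times under mild combined stress. AR siRNA delays assembly, but the gap fades by 75 minutes and vanishes above about 100 µM arsenite. The routine high-dose endpoint therefore makes the groups look alike.

2. Verify knockdown in spare wells, because a negative result means little if AR is still present at normal levels.

3. Pretreat both groups with enzalutamide for 24 hours, beginning with 10 µM. Inhibiting the AR pathway lowers the stress needed to trigger granules.

4. Add arsenite to 20 µM and start the timer. This is a working dose, although it has not been shown to be the best one.

5. Fix matched wells at 30, 60 and 75 minutes. The first two reveal the lag, and the last shows the catching up. Never drop the early wells to save space.

6. Stain for G3BP1 and YTHDF3, and score each time separately. A second marker helps identify the spots as stress granules.

7. Run vehicle, enzalutamide-only and arsenite-only wells alongside. In control cells, only the combination should give granules. If arsenite suffices, first try reducing it. If every condition is blank, titrate arsenite with and without the drug before declaring the stock unsensitized.

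8. Give extra wells from both groups high-dose arsenite. These show that each can make granules, but they say nothing about the delay.

9. Reproduce any lag with an independent AR siRNA, and blot for the major granule proteins. The existing evidence comes from a single siRNA, so off-target action remains possible, and a shortage of granule components would change the interpretation.

10. Record an early deficit that later closes as delayed assembly. Do not write that AR is required, since the knockdown cells do form granules.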